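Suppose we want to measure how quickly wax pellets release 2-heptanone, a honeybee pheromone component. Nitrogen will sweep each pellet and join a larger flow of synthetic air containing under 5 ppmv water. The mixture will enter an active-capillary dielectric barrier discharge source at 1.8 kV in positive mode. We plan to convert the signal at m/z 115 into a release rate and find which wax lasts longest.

At steady state, release rate equals concentration C times total flow Q. The blank-subtracted signal in the linear range is S = k × f × C, where k describes ion production and detection, and f is the fraction of ions appearing as intact MH⁺. Hence the rate is SQ/(kf).

Calibration supplies kf, but water affects both factors. Very dry air removes hydrated hydronium ions and lowers the blank's total ion current more than tenfold. It also makes f small, because small ketones mostly fragment, probably through highly exothermic protonation by N₂H⁺. Thus m/z 115 would represent only a minor part of the ions.

We therefore need f large and kf steady. Bubble 850 sccm of carrier through pure water, in about 1100 sccm total, and equilibrate for at least 8 minutes. Keep humidity identical for standards and pellets.

Is this certain to work? It does restore mainly intact MH⁺, but the gain in precision is unknown, so measure the scatter of a repeated standard. Calibrate and compare the waxes at constant humidity.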